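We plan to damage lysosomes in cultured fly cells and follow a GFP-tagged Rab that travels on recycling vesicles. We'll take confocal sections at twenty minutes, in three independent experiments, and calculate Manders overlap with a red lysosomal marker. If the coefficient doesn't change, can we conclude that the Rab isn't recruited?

Your score requires shared pixels as well as arrival, and a test with a second requirement misses positives that meet only the first. A phage, for instance, can multiply in a bacterium without spreading through agar well enough to make a visible plaque.

Vesicles could likewise reach your lysosomes and stop alongside, leading you to dismiss a real response. Ral GTPases tend to sit beside mitochondria after CCCP treatment, where overlap underestimates their recruitment. For your Rab, this is only a suspicion.

Settle it with intensity profiles across damaged and control lysosomes. If the peaks are offset, measure puncta-to-lysosome distances in both groups, against puncta randomly repositioned in the same region. Report no detectable relocalization only if proximity is also unchanged and the damage demonstrably occurred.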